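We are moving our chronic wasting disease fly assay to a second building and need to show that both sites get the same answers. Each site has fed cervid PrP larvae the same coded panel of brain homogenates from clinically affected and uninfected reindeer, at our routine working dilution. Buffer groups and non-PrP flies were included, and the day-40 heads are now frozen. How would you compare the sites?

The natural first choice is to run RT-QuIC on the heads and compare calls, and that is right here. It would fail with a blood panel, where infected samples affect climbing and lifespan yet leave heads negative, so the sites could agree on false negatives. Your panel is brain from clinical cases at a routine dose, which should produce seeding.

Agree on head numbers, dilution, substrate batch, run length and the rule for a positive before starting. Have each site test its own heads in replicate wells, with positive and unseeded plate controls, while the samples remain coded. Check that buffer-fed flies are negative, and use the non-PrP flies to check for carried-over homogenate.

Next, break the code and tabulate each site's calls against the other's and against donor status. Report agreement separately for infected and uninfected donors. For any disagreement, swap head homogenates and retest. A discrepancy that follows the homogenate points to fly handling or sample preparation, while one that stays with the site points to its plate assay.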